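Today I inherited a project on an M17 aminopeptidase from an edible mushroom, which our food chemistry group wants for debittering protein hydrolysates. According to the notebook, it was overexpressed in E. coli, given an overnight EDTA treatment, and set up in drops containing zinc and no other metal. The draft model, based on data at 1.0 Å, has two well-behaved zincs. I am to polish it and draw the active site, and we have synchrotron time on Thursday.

The notebook only tells me what was added. Both positions could still hold bacterial manganese, which can survive chelation and mimic zinc even in a 1.0 Å anomalous map. I cannot guess the odds, so polishing must wait. On Thursday I will rinse one crystal in metal-free liquor and see whether it fluoresces at 5.90 keV (manganese) or 8.64 keV (zinc). I will also compare its anomalous maps from 0.98 and 1.305 Å, either side of zinc's edge. Peaks that nearly vanish at 1.305 Å indicate zinc. If they strengthen, I will build the metal that fluorescence supports.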